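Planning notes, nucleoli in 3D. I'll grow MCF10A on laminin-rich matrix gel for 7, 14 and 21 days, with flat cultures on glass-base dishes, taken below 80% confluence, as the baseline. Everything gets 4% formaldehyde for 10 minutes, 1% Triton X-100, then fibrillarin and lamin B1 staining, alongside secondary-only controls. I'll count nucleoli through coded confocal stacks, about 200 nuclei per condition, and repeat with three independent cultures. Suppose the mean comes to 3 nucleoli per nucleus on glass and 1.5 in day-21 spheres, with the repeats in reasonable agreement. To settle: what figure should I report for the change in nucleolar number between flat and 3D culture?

The figure depends on the glass baseline as much as on the spheres, so could crowding at harvest have distorted it? MCF10A cells are strongly contact inhibited, and as they stop cycling their nucleoli can shrink and coalesce. A packed monolayer could therefore give a lower count than a growing one. For that to matter here, a large share of the flat cells would have to be arrested, or the dishes would have to be sampled in very different growth states.

Taking them below 80% confluence keeps the cultures largely in the growing range, and agreement among three independent cultures argues against chance differences in density moving the mean much. Some cells in the middle of islands will be more crowded, but that would tend to pull the glass count towards the sphere count, slightly understating the difference. It gives me no reason to adjust the baseline, which I'll describe as subconfluent flat culture.

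The counting supports a direct comparison. Both conditions get the same fixation and stains, lamin B1 outlines each nucleus, and stacks capture nucleoli above and below any single plane. Coding keeps my expectations out of the scoring.

The absolute change is 3 − 1.5 = 1.5 nucleoli per nucleus, and the relative change is 1.5/3, or 50%. I'll calculate the uncertainty from the three culture means, since the cultures are the independent replicates, and show those means over the distribution of counts per nucleus. Days 7 and 14 will get their own values against the same baseline.

I'll report a decrease of about 50% in mean nucleolar number, from 3 per nucleus in subconfluent flat culture to 1.5 in day-21 spheres.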